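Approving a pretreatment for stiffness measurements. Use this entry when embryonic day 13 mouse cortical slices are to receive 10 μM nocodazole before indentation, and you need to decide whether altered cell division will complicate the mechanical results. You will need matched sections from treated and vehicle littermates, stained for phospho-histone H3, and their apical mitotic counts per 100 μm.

1. Trace apical length between identical landmarks in the counted sections. This pretreatment lengthens such slices about 1.2–1.3-fold, so unchanged mitoses look roughly 20% scarcer.
2. Divide treated length by vehicle length. You need your own factor because laboratories' findings are mixed.
3. If the surface is longer, multiply treated density by that factor. This gives a practical correction, though only along the traced axis.
4. Compare the product with vehicle density, since the raw figure could flag a division problem from shape alone. Base your assessment of the pretreatment on this comparison.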